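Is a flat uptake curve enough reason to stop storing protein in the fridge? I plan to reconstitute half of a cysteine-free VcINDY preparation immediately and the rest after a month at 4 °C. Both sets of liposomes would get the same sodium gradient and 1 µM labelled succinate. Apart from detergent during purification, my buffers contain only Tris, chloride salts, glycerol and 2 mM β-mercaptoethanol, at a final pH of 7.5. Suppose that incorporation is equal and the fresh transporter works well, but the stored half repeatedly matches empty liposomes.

Blaming the reducing agent would make you overlook a real storage loss. The reductant that makes active cysteine-free VcINDY look dead in liposomes is TCEP, which stops succinate uptake at 5 mM. Your buffers contain none. You use β-mercaptoethanol, which fully preserves this protein's uptake from 0.5 to 5 mM, and both halves get the same 2 mM. Run the experiment as planned and read it in the ordinary way. If only the stored half fails, it has lost activity, so reconstitute future preparations while they are fresh.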